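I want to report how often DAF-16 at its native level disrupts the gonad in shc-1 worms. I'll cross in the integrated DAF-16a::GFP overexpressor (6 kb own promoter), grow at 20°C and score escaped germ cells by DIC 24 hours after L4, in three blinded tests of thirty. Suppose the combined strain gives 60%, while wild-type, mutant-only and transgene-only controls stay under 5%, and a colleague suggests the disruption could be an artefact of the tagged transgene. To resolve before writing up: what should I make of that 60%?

The transgene uses the daf-16 promoter, but it is an integrated overexpressor, adding tagged DAF-16a on top of both endogenous copies. The 60% therefore comes from worms with excess DAF-16. The strain with native DAF-16 and no SHC-1 is the mutant-only control, and it shows under 5%.

My colleague's point matters. The transgene-only control shows that the array does little in a wild-type background, but dosage, the tag or the insertion site could still become harmful once SHC-1 is lost. About 54 of 90 animals, against at most four per control, is a convincing interaction, but it depends on the transgene.

I should report 60% disruption in shc-1 animals overexpressing DAF-16a::GFP, and under 5% at native levels, without assuming DAF-16 causes those rare cases. Suppression by daf-16 RNAi and reproduction with an independent untagged line would tie the 60% to DAF-16 dosage. To ask whether endogenous DAF-16 can do this when activated, I should reduce insulin signalling in transgene-free shc-1 worms and test whether a daf-16 null abolishes any disruption.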